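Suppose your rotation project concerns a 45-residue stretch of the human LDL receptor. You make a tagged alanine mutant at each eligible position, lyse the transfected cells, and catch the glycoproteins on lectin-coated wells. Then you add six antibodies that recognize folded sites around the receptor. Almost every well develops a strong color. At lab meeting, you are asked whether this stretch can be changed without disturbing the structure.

Stain cells with those six antibodies before you answer, and make sure you include the mutants that gave strong color. Retesting only your failures can never uncover a false pass.

Why bother? Your plate holds whatever survived extraction and capture. Flow cytometry of fixed, permeabilized cells looks at receptor still associated with membranes, and it can flag far more mutants in a sensitive region. We do not know exactly why, or how often, so you have to check your own protein.

Make the comparison fair. Use wild type to find each assay's linear range. Subtract mock from both mutant and wild type, divide the first by the second, and multiply by 100. Put aside mutants with under about 40% expression. In either assay, all six antibodies falling below half means possible global misfolding.

Now sort your replicated results into three piles: retained in both, impaired in both, and dependent on format. The first pile supports tolerance. For the third, ask whether the receptor reaches the surface, because the cytometer is fallible too.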